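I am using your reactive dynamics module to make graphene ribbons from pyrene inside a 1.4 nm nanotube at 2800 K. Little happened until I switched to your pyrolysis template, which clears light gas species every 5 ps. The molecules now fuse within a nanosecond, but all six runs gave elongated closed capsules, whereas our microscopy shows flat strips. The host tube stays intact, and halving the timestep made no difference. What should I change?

Turn off the gas removal, or at least exempt H and H2. The template is most likely stripping out the hydrogen your ribbons need. Deleting it every 5 ps makes dehydrogenation irreversible, which speeds up fusion but leaves bare edges that curl together and seal. In the experiment, hydrogen lingers inside the tube and keeps those edges terminated.

To check, plot the H/C ratio of the guest material in your six runs. Pyrene starts at 0.625, and long ribbons that fit your tube should retain roughly 0.3. A fall well below that just before curling would support the diagnosis. Count the carbon too, since the filter may also delete small hydrocarbons.

For the next attempt:

1. Restart from fresh pyrene or a frame before curling, because sealed capsules are unlikely to reopen. Use a periodic or capped host so that gas stays inside.
2. Allow tens of nanoseconds, with five or more seeds. The quiet start you saw originally is expected, since breaking the first bonds is a rare event.
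3. Recover some speed by packing densely and trying 3000 K, comparing the products with a 2800 K control. Going hotter risks destabilising the host.
4. If your potential is REBO-II, raise the attractive C-H exponent β from 1.4344 to about 1.54 Å⁻¹. Hydrogen then leaves more easily but can still reattach, so ribbons can form within a nanosecond at 3000 K. Overshooting brings the capsules back, so scan 1.50 to 1.57 in steps of 0.01 for pyrene, looking for flat, hexagon-rich strips with hydrogenated edges. With other potentials, if runs are still too slow, remove only H2, a little at a time, and stop when the bound H/C ratio approaches 0.4. Simply lengthening the clearing interval may only postpone closure. Report either change as an imposed bias, since it affects both composition and kinetics.
5. Once a continuous strip forms, cool it over a nanosecond or so and minimise it before comparing with your images.

If strips still close with hydrogen retained, the temperature is the next suspect, as 2800 K is far above synthesis conditions. Start fusion hot, then anneal at 2000 to 2400 K. If they stay hydrogenated but bend or twist, check that van der Waals interactions with the host are included, bearing in mind that some twisting is normal for confined ribbons.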